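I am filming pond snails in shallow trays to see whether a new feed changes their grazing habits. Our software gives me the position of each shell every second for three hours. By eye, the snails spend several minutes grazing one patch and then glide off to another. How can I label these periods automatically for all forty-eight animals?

Shell tracks combine steady movement with occasional twists and tracking jumps. Even after taking logarithms, these outliers can force false switches in a Gaussian hidden Markov model.

Use Student's t emissions with five degrees of freedom instead. While fitting, share one covariance between states and fix the switching probability at Δt/τ, trying τ = 86,400 s. Supply speed and acceleration, each as asinh(value/noise), and replace turning angle, unreliable at low speed, with a flag for successive velocities having a negative dot product. Snails may differ from worms, so check labels against video and vary τ.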